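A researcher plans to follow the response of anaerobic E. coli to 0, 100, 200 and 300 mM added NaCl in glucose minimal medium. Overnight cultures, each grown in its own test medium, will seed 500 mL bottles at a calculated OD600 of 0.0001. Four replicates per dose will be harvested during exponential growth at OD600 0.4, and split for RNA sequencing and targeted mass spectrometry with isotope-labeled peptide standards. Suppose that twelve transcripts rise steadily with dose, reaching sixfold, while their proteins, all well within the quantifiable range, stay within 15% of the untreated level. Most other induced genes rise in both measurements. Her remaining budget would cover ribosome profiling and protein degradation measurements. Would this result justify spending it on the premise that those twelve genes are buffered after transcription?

The usual worry when RNA rises without protein is that the protein hasn't caught up. That comes from shock experiments sampled within minutes, so let's see whether it applies. Our cultures were already adapted overnight, and growth from 0.0001 to 0.4 is a 4,000-fold increase, or about twelve doublings. Inherited protein has been diluted away, however slowly anaerobic cells grow in salt. We can treat this as balanced growth.

Could growth rate itself hide a response? A stable protein's level reflects synthesis divided by dilution, so slower growth would, by itself, raise it. A general fall in translation or a normalization error could offset that, but either should also affect the other induced genes, and most of those rise in both measurements.

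Next we should question the flat protein values. Ratio compression troubles isobaric tagging, whereas we have targeted measurements against labeled standards, well within range. Noise in the RNA is also a poor explanation for a steady dose response with four replicates, and splitting each harvest removes differences between cultures. Protein could be lost through export or handling, but those losses would have to cancel the induction almost exactly at every dose for twelve genes, and nothing here suggests that.

We are left with up to six times the message supporting at most 1.15 times the protein, roughly a fivefold drop in protein per transcript in the strongest cases. At steady state, the main explanations are less translation per message, including a shift to poorly translated transcript forms, and faster protein removal. Ribosome profiling and degradation measurements are the right pair to separate them.

We can therefore be fairly confident in the premise, while leaving the mechanism open. She should spend the budget as proposed.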